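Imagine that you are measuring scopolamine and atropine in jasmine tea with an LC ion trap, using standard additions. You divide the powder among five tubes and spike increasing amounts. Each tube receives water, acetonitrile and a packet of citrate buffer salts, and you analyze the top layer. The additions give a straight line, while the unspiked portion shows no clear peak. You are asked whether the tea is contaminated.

A quick report of "clean tea" would confuse poor sensitivity with absence. If every tube loses the same fraction, your line stays straight while a small native peak sinks into the noise.

Where would that fraction go? At about pH 5, more than 99% of each alkaloid carries a proton. By hydrating the tea, as QEChERS recipes usually direct, you probably gave those ions a bottom layer to stay in. Then you threw it away.

So begin again without water. Give 2.5 grams of powder 20 milliliters of acetonitrile and thirty minutes of shaking, and add the salts afterward.

This advice rests on little evidence, mostly from spiked green tea, so test it. Holding acetonitrile constant, run blank tea wet and dry, spiking before and after each extraction. Divide the raw "before" area by the "after" area for recovery, and compare "after" with a solvent standard for suppression. Hydrate only if the results support it. Finally, remember that spikes sit on the surface. Check a naturally contaminated sample against acidified aqueous methanol before trusting your negatives.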